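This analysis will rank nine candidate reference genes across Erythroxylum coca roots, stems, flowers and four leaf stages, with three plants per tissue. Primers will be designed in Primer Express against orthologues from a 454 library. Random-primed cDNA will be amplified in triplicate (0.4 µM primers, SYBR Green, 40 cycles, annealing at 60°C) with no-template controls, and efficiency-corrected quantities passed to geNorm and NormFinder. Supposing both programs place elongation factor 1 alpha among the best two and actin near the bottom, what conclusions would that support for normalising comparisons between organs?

Let's start with what each program rewards. geNorm favours genes whose ratios to the others stay constant, while NormFinder estimates each gene's variation and, if we supply tissue groups, separates differences between tissues from scatter within them. Agreement is therefore useful, even though both use the same measurements.

We should then ask whether each signal represents one transcript. Actin and elongation factor 1 alpha belong to gene families, a 454 library may miss members, and SYBR Green counts any double-stranded product. To change the ranking, an extra product would need to be a substantial, tissue-dependent share of the signal, since even 10% shifts it by only about 0.15 cycle. Dimers are unlikely to manage that against such abundant templates, and our no-template controls would reveal a strong tendency to form them. Paralogues could contribute more, but an organ-specific contribution would usually worsen a stability score. If the sum is steady, the assay still works as a normaliser. Melt curves and a gel are sensible confirmation, though very similar paralogues could escape both.

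Could co-regulation flatter the winner? If several candidates were translation genes, they might track growth together and mislead geNorm. NormFinder is less sensitive to one correlated pair, so fooling both would require much of the panel to drift together. That is unlikely in a functionally mixed set of nine.

We would conclude that elongation factor 1 alpha is a well-supported reference across these organs and leaf stages, and that this actin assay should not be used for those comparisons. We would pair it with another high-ranking gene from a different process and use their geometric mean, checking that the stability values are acceptable and using geNorm's pairwise variation, with roughly 0.15 as a guide, to decide on a third. The conclusion applies to these primers and growth conditions, and need not extend to other actin genes or stressed plants.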